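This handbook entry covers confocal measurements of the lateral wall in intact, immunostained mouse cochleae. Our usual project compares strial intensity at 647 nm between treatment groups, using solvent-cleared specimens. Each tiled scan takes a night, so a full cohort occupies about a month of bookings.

Most people would clear the whole cohort in dibenzyl ether because the dye survives. After one to two weeks, however, nonspecific strial fluorescence develops and can overwhelm real staining.

1. Clear small batches and scan within seven days, before this background appears.
2. Alternatively, clear in ethyl cinnamate, where background stays stable for several weeks. Confirm target visibility first, because more pigment remains.
3. Never rock specimens, since the organ of Corti can rupture.
4. Track strial brightness over time in no-primary controls, because these limits are approximate and come from light-sheet imaging.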